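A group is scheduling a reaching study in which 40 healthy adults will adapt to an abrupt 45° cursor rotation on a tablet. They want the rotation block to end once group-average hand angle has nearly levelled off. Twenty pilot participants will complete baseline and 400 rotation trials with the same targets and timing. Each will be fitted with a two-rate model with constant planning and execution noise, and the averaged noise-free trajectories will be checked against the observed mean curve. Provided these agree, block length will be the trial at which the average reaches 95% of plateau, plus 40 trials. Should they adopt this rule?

The two-rate model was built to describe trial-by-trial adaptation to an abrupt perturbation over a few hundred reaches, which is close to your setting. One difference is that a 45° rotation is noticeable and invites deliberate re-aiming, so some people will jump towards the solution instead of following a smooth curve. A single learning block also separates the fast and slow parameters poorly. Both would matter if you were interpreting those parameters, but you need only the shape of the group curve, and you are checking that against the observed mean.

Dropping the noise could be a problem in a nonlinear model, where fluctuations can shift the average. Here the updates are linear and the planning and execution noise are additive with zero mean, so the noise-free trajectory is each fitted person's expected trajectory. Planning noise carries over between trials, but adds no systematic displacement. You are also averaging trajectories, which preserves the slow learners' contribution to the tail in a way that averaging parameters would not.

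A 95% criterion needs a real plateau to refer to. With a constant rotation and some forgetting, the model settles at a level generally short of 45°, and your rule uses that plateau without demanding complete compensation. Four hundred trials is a generous window for this task, and a fit that flattened while people were still improving would show up in your comparison. Learning and forgetting depend on target arrangement and trial spacing, but the pilot matches both.

Twenty people will leave some uncertainty in the crossing trial, because the curve is shallow there. For the same reason, missing that trial by a modest amount changes hand angle very little, and the extra 40 trials provide a cushion. Some individuals will still be adapting when the block ends, which is compatible with your aim of a nearly level group average.

The rule measures what you want and already contains the check it depends on, so adopt it as written.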